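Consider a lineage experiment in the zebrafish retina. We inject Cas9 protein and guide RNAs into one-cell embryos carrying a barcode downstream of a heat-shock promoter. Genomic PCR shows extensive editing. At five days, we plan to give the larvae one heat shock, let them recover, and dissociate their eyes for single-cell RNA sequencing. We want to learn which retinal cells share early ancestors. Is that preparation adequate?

Notice that Cas9 arrived through the needle, already active. Shock number becomes a problem for editing when heat must supply CreERT2 to unlock Cas9. There, each shock seems to recombine few cells, so you give an early shock and sixteen short pulses in 4-hydroxytamoxifen. Our embryos had no such gate, and their edits were written days ago. Heat merely makes them transcribe the barcode so that we can capture it. One shock is the normal way to do that. Give it, allow the recovery, and collect your cells as planned.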